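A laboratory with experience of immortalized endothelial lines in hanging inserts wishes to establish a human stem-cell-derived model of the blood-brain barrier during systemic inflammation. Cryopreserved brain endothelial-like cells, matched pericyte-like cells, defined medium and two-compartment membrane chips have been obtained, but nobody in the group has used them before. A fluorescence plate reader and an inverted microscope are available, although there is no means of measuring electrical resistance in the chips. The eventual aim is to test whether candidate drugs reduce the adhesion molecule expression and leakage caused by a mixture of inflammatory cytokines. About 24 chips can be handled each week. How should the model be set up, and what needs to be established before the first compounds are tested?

I would establish a reproducible endothelial monolayer first, then add pericytes and finally inflammation, using tracer permeability in place of electrical resistance. Allow about six weeks.

Practise thawing in plates and bubble-free filling on spare chips. Follow the supplier's protocol, or start with collagen IV (400 µg/mL) and fibronectin (100 µg/mL), seeding 40,000 endothelial cells/cm² on top. For coculture, seed pericytes on the coated underside a day earlier. Feed daily for about six days in a humidified dish, since chips dry out much faster than inserts.

Before testing compounds, establish the following:

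- The baseline barrier should show continuous VE-cadherin and claudin-5. Add Lucifer yellow (150 µg/mL) above for an hour, collect the whole lower compartment, and aim for roughly 0.0006 cm/min or less, correcting with cell-free chips.
- Cytokines should increase ICAM-1 and leakage without cell loss. Titrate TNF-α, IL-1β and IFN-γ together at 0, 1, 10, 25, 50 and 100 pg/mL each, apically for 16 to 20 hours. The ng/mL doses customary for immortalized lines can strip these cells from serum-free chips, so inspect the whole live membrane for gaps before assaying. Roughly 10 pg/mL may suffice for activation and 25 for leakage, but lines differ. Check in plates first, going higher if needed since some brain endothelial-like cells respond poorly, then confirm on chips.
- The response should repeat across three independent runs, tolerate your drug vehicle and fall with a reference treatment, such as TNF and IL-1 blockade.

Then choose a submaximal dose and run six groups of four chips: cell-free, vehicle, cytokines alone, and cytokines with the reference or either of two candidates.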